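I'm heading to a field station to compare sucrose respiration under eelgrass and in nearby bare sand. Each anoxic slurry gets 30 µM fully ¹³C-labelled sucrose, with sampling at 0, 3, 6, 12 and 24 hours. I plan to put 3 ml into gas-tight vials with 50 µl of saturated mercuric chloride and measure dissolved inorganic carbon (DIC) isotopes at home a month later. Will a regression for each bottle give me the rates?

It will if the vials stay unchanged, but that dose has sometimes failed to stop metabolism in seagrass sediment, and nobody knows how often. Respiring a tenth of your sucrose in storage would add 36 µM labelled DIC, which could create or conceal a habitat difference.

Draw 5 ml each time, including zero, replacing it with nitrogen. Poison 3 ml as planned and immediately freeze the other 2 ml, unpoisoned, at −20 °C. At home, quantify labelled and native sucrose in the frozen portions by GC–MS against salinity-matched standards.

Compute each vial's excess ¹³C as [DIC] × (measured ¹³C atom fraction − natural atom fraction). Its ceiling is 12 times the fall in labelled sucrose. Drop and report vials above that ceiling by more than the combined measurement error. Then run your regressions, accounting for withdrawals, headspace and dilution, and divide by the labelled share of the sucrose.

Small failures can slip under the ceiling, so before travelling, spike poisoned slurry water with label and compare fresh and month-old vials. Any rise calls for better fixation or earlier analysis.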